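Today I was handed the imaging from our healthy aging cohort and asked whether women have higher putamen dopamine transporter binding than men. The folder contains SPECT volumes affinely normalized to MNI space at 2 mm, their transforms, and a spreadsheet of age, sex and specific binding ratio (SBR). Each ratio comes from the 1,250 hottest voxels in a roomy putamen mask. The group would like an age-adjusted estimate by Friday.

I could fit the spreadsheet as it stands, but women have smaller heads on average, and that enters this measurement. Striatal volume goes roughly as intracranial volume^0.4, whereas the affine stretches everything by the whole head's factor. Smaller heads thus arrive with bigger striata, and their top 1,250 voxels are a hotter, more central fraction. I could manufacture a sex difference that way.

So I need to extract the ratios again. I'll take DET = |det(A[:3,:3])| from each native-to-template transform in millimeters, checking that values sit around 1.4 and rise as heads get smaller. Then I'll average the hottest round(1250 × DET^0.6) voxels per side, provided the masks leave ample room, divide by reference uptake and subtract one. Those values go into the age and sex model.

I'll also plot SBR against DET within each sex, expecting a flatter slope afterward. The exponent describes the whole striatum and may undercorrect the putamen, so I'll show the estimate with DET as a covariate too before calling any remaining difference biological.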